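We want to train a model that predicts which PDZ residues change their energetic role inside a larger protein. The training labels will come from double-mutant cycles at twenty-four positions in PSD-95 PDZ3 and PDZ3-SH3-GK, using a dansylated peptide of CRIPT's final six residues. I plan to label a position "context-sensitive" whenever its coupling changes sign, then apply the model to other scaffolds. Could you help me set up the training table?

Coupling maps for these proteins depend on the peptide used to measure them. Your hexapeptide gives largely opposite signs in the two constructs, while a natively extended one gives weaker maps that agree better. Your rule could therefore teach the model one probe's peculiarities. It remains unsettled whether the extra residues or the dye's position accounts for this.

Collect matching cycles with CRIPT's final fifteen residues before assigning labels, and allow twice the bench time. Use glutamine to norvaline at P-3, which is measurable at both lengths, and pair the fast phases when the larger construct binds biphasically.

Give each position two columns, one per peptide, holding multidomain minus isolated coupling. Attach propagated errors from replicated cycles. Replace the sign rule with a threshold of about 0.3 kcal/mol, assuming errors near 0.1 per coupling.

Mark positions that pass with only one peptide as unconfirmed across ligands. Even consistent labels describe only the ligands tested, so predictions for other scaffolds will need their own measurements. For your positive class, use the positions that pass in the same direction in both columns.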